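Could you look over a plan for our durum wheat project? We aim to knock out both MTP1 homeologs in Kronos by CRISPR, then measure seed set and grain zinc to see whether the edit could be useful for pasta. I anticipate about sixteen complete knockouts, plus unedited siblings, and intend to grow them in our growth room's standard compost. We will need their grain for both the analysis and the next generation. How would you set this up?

I would keep most of them out of compost. In Cadenza bread wheat, EMS knockouts lacking all MTP1 are male- and female-sterile there through zinc toxicity, and soil with half the zinc still gives no selfed seed. That isn't established for durum or CRISPR alleles, so start with what restores Cadenza's fertility and include a check.

Genotype young, wash the roots, and transfer twelve knockouts plus unedited siblings to equal volumes of sand and perlite. Feed thrice weekly to maturity with 0.005 µM ZnSO₄, 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES (pH 5.8).

Leave four knockouts and some siblings in your compost. In both media, stain pollen for starch with iodine just before anthesis, then count selfed grains. Compare grain zinc only within a medium. Return to compost next generation if the knockouts seed normally there, and otherwise stay with sand and perlite.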